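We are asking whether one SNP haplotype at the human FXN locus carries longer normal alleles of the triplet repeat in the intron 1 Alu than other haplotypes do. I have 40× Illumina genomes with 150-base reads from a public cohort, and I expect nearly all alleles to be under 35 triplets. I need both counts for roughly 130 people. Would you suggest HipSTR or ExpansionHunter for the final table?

Order DNA from the cohort's biorepository and sequence deep long-read amplicons for everyone in the comparison. Either caller can disagree with amplicons in most carriers of longer normal alleles. Although those alleles fit within a read, few reads cross them with usable flanks. HipSTR often reports only the short allele, which would shrink the difference you want to measure. Such calls look like clean homozygotes, so retesting only doubtful ones is unsafe.

1. Assign SNP haplotypes from the Illumina data and choose informative people.
2. Amplify from unique flanks by long-range PCR, noting product sizes on a gel.
3. Collect around 3,000 nanopore reads across the repeat per person, as a working target, and basecall them all with one model.
4. Run TRGT with identical repeat boundaries throughout.
5. Examine reads wherever calls conflict with the gel or haplotype. Two short alleles in a long-haplotype carrier suggest dropout, though rare recombinants occur.
6. Check a subset by capillary sizing before labeling the table exact, because basecalling can shift counts regardless of depth.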